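On a scrap of filter paper, an enzyme that cuts and rejoins sugar chains can seem nearly idle, although it works well on dissolved chains. It probably sticks to the fibres and reaches little of its substrate. Albumin at several percent, far above the customary dose, raises its activity there.

Enzymes fixed to lignin, a woody polymer, can also disappoint. With few attachment groups, almost all the protein binds but little works, probably because the bare, water-repelling backbone inactivates it. A water-loving coating helps. Both solids appear to take hold of molecules in ways that nobody intended.

**Exercise**

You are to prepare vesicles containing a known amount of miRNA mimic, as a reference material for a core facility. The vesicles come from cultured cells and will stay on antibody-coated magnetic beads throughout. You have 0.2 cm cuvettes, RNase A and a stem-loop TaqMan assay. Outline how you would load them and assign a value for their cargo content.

**Solution**

The beads correspond to the paper and the lignin, and the mimic to the enzyme. Here, however, the stuck molecule still gives a signal. Adsorbed mimic partly survives washing and RNase, so direct addition would give the reference too high a value. More nuclease helps little, and extra washes lose vesicles.

As with the enzymes, cover the surface first, this time with RNA. Resuspend the washed beads in half the final volume of electroporation buffer, add poly(A) carrier to 25 µg/mL, and wait five minutes. Add the remaining buffer, then mimic to 10 ng/µL.

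Compare 0, 200 and 600 V. The last gives 3 kV/cm and loads more than the usual 1 kV/cm. Transfer into 5 mM EDTA, rest on ice for 45 minutes, then wash and digest with RNase A. Before assigning a value, verify that blocking lowers the unpulsed signal, and that detergent plus nuclease removes the signal gained by pulsing.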